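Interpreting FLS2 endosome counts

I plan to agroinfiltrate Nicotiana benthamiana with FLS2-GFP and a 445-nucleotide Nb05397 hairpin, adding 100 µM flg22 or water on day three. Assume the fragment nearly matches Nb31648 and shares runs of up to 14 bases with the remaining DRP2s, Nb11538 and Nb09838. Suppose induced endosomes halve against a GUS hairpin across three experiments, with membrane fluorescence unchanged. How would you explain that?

Let's follow a leaf cell from infiltration. Over the first day or two it receives T-DNA, makes FLS2-GFP and dices the hairpin into small RNAs of 21 to 24 nucleotides. These will target Nb05397 and its near match, Nb31648, so we should treat both as silenced.

Would the cell also lose Nb11538 and Nb09838? Efficient plant silencing needs extensive pairing along the small RNA, and identical runs of at most 14 bases provide no perfect full-length match. An occasional mismatched guide might work, but it would be a small part of the pool, and secondary small RNAs usually spread poorly along endogenous transcripts. We would need substantial knockdown of those genes to change the attribution, and that is unlikely here.

By day three, the cell has been living with Agrobacterium and a declining supply of dynamin. Could it simply be too stressed, or too short of receptor, to respond? The GUS control experiences the same bacteria, hairpin processing and infiltration, while unchanged membrane fluorescence argues against anything like a twofold loss of available FLS2. The water treatment accounts for handling. Some older DRP2 protein probably remains, but that would weaken the effect we see.

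Now we add flg22. Within minutes, FLS2 binds it and associates with its co-receptor, then enters clathrin-coated pits and appears in endosomes over roughly the next half hour to hour and a half. Dynamin helps pinch off those pits, so with less of it, fewer receptors reach endosomes in that time.

We would therefore explain the halving as reduced flg22-induced FLS2 internalisation following knockdown of Nb05397 and Nb31648. One or both are needed for full uptake, although this hairpin cannot separate their contributions. The remaining endosomes fit with residual protein, the other DRP2s or another uptake route. Measuring all four transcripts by RT-qPCR would document the expected selective knockdown.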